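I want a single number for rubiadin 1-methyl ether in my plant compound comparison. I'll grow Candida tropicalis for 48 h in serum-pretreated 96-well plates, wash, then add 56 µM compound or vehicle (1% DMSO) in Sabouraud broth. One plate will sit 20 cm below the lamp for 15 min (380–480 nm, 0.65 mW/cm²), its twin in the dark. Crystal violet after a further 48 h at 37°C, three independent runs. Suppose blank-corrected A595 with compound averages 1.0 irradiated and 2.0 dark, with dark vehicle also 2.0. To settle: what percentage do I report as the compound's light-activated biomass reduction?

I'll follow the biomass from the first wash to the reader. Both plates start with equivalent 48 h biofilms and lose their loose cells alike. The compound then divides among broth, serum coating, plastic and cells, so 56 µM is a nominal dose, but it divides the same way on both plates. Compound and vehicle both read 2.0 in the dark, so I see no net effect of the compound alone.

Next comes the light, and I wonder whether it could reduce biomass by itself, through warming or by exciting the yeast's flavins and porphyrins. The dose is 0.65 mW/cm² for 900 s, or about 0.59 J/cm². Even if a well absorbed all of it and lost no heat, 200 µL would warm by only roughly 0.2°C. Blue light alone generally needs tens to hundreds of J/cm² to inhibit Candida substantially. I can't see this dose causing a loss that persists through 48 h in rich broth, so I expect the irradiated vehicle wells already on the plate to read near 2.0.

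After that, survivors regrow, detached material washes away, and whatever stays attached binds crystal violet, including dead cells and matrix. That makes the signal a measure of retained biomass, which is what I want here. Could leftover compound add to it? Each well holds only about 3 µg before washing, and this yellow anthraquinone absorbs negligibly at 595 nm. An absorbance of 2.0 is also within the linear range of most plate readers.

I'd report a 50% light-activated biomass reduction, calculated as 100 × (2.0 − 1.0)/2.0. I'd describe it as crystal violet biomass relative to the dark control, measured 48 h after treatment with 56 µM compound and 0.59 J/cm² of 380–480 nm light.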